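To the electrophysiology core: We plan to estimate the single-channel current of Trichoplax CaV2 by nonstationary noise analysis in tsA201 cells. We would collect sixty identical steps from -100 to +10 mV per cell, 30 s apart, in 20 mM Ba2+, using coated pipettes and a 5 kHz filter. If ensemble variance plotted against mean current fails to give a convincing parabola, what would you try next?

Thanks for asking ahead. I would start with the assumption that identical commands produce interchangeable trials. Whenever scatter among repeats is itself the signal, a steady trend across those repeats gets counted as random fluctuation. Collecting more can make things worse by extending the trend.

In your analysis, differences between sweeps are supposed to come from channels opening by chance. A progressive fall in amplitude adds variance, especially where the mean current is greatest. That bends the plot upward, and a forced fit could give you the wrong unitary current and channel count.

You should expect such a fall. With Ba2+ as the carrier, Trichoplax CaV2 gives less current as pulses are repeated, and extending the rest at -100 mV to 60 s doesn't cure it. Nobody knows why, but stepping to -200 mV for 50 ms just before each depolarization does.

So plot peak amplitude against sweep number, then have us record with that prepulse in all sixty sweeps, going straight from -200 to +10 mV at your present interval. The peaks should scatter around a horizontal line. We would track leak throughout, because a seal stressed by the prepulse adds noise of its own. Run the variance analysis only on prepulsed stretches in which both amplitude and leak are steady.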